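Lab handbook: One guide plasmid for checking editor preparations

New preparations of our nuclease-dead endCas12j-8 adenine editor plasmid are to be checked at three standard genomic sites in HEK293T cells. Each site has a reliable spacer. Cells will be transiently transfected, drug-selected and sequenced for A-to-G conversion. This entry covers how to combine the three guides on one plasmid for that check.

The customary design separates guides with tRNAs or ribozymes, since Cas12j without active RuvC cannot process arrays in vitro. Here that adds needless parts.

1. Place all three spacers after one U6 promoter, with a direct repeat before each. This suffices for three-site editing by this editor in transfected HEK293T cells.
2. Append one HDV ribozyme if you want the configuration known to edit about as well as individual guides, because equal performance without it isn't established.
3. Otherwise, since editing is efficient without that ribozyme, clone the array bare.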